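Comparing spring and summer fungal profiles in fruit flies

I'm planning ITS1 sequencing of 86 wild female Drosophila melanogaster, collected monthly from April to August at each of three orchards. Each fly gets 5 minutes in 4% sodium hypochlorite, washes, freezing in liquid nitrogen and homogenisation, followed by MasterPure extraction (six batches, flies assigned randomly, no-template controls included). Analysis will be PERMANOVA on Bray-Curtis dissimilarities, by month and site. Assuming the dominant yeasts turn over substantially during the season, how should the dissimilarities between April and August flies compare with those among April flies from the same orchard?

Hypochlorite is the step most able to do more than intended, since it destroys DNA as well as killing surface fungi. To erase the seasonal signal, it would have to reach most of the yeast in the crop and gut. An intact adult's waxy cuticle and narrow openings should greatly limit entry over five minutes, and the washes remove the bleach before homogenisation exposes the contents. Some loss is possible in damaged flies, but the profiles should mainly represent internal fungi, including recently eaten yeasts.

Freezing, homogenisation and extraction will open some fungal walls more readily than others, and ITS1 amplification adds its own preferences. These biases distort proportions, but they apply in every month. They would hide turnover only if the changing dominant yeasts were nearly all missed, which is unlikely.

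Reagent contamination and batch differences deserve consideration because a single fly yields little fungal DNA. However, random assignment spreads months and orchards across the six batches, so these effects should add scatter without generating a seasonal pattern. Contaminants would have to rival the flies' own yeasts to mask substantial turnover, and that much contamination should appear in the no-template controls, provided they go through extraction.

April–August dissimilarities should therefore be clearly higher on average than those among April flies from the same orchard, approaching 1 where the dominant yeasts are completely replaced. April flies may still differ considerably because of their individual meals, so the two distributions can overlap. PERMANOVA should detect an effect of month after accounting for site.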